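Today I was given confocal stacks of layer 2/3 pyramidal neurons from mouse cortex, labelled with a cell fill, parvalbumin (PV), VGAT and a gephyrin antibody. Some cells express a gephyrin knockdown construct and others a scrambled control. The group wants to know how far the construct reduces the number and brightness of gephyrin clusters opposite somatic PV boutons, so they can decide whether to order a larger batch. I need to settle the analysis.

The key step is to detect gephyrin clusters with one threshold, applied identically to knockdown and control cells. I will code the files, reconstruct each soma, find touching PV/VGAT boutons, and count the clusters on the somatic side of them through all planes. Then I will measure background-subtracted intensity and summarise by cell and mouse.

I did pause over requiring gephyrin. That causes trouble when it stands in for the existence of a synapse, because perhaps a fifth to a third of real somatic inhibitory synapses have none detectable. Such counts need presynaptic markers plus GABA-A receptors or ultrastructure. Here, however, the requested quantity is gephyrin itself. A bouton without a cluster correctly adds nothing to the cluster count, so ordinary colocalisation is right and I need no receptor stain.

Reports differ on how many boutons normally lack gephyrin, so I will check that baseline in our scrambled controls and confirm good staining in neighbouring untransfected cells. I will go ahead and report the result as gephyrin clusters per soma and their brightness.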